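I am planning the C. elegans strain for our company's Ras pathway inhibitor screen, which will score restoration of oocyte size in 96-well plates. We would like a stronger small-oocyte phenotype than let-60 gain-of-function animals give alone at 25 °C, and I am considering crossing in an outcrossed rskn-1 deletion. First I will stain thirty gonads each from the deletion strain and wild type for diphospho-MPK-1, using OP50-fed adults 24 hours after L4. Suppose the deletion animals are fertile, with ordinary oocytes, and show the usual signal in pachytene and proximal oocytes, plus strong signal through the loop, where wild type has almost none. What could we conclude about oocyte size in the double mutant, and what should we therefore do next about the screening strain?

It is tempting to say that removing rskn-1 releases a brake on MPK-1, that more active MPK-1 makes smaller oocytes, and that our double mutant must therefore be stronger. But using diphospho-MPK-1 as a proxy for pathway output assumes that everything downstream is intact. RSKN-1 is an RSK kinase, itself activated by ERK, so we would be deleting part of that downstream machinery.

Could the loop signal simply be noise or an age effect? With thirty gonads each, matched staging and an outcrossed deletion, that seems unlikely. We could reasonably conclude that RSKN-1 normally restrains MPK-1 activation there, directly or indirectly.

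Yet these animals have strong ectopic signal and ordinary oocytes. Perhaps the extra activity is too weak, or in the wrong place, to affect growth until we add activated Ras, in which case we might get enhancement or no change. Or perhaps RSKN-1 both feeds back on the pathway and carries its signal to oocyte growth. Then deleting it would raise the staining while making let-60 oocytes larger. Normal fertility doesn't exclude that, because an effector can be dispensable normally and still be needed for the response to excess signal.

Both explanations predict the staining we have supposed, so more staining won't separate them. The second would also hurt the screen, since our strain would already look partly rescued before we added any drug.

So we cannot conclude that the double will have smaller oocytes. We might lean toward partial suppression, given high signal without small oocytes, but only with low confidence. We should make the double as a test and measure oocyte size blind beside both single mutants and wild type, age-matched at 25 °C. We keep let-60 alone as our screening strain unless the double proves both smaller in oocyte size and rescuable with a known MEK inhibitor.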